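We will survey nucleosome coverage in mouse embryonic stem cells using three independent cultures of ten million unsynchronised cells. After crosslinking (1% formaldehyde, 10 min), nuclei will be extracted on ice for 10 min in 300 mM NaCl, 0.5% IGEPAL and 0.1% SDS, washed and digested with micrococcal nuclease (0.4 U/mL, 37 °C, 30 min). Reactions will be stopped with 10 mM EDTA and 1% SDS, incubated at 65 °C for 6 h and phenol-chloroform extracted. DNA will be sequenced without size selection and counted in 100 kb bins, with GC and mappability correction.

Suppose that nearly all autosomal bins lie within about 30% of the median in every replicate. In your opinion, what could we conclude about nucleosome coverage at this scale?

Let's imagine that the flat profile has misled us, and work backwards. Replicates and GC correction would both miss a consistent preference in extraction or digestion, such as compact chromatin being left behind. However, we crosslink before the salt and detergent, and 300 mM NaCl does not strip core histones. We then reverse the crosslinks and extract the whole digest, with no step that selects only soluble chromatin. Some digestion bias will remain, but each bin averages roughly 500 nucleosomes. To hide a twofold difference, that bias would have to be substantial and run opposite to true occupancy across the affected regions. Easier release from open chromatin could offset a little, but close cancellation nearly everywhere is unlikely.

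We should also ask how much DNA each bin started with. More than half of these cells may be in S phase, so early-replicating regions are overrepresented, by roughly 15 to 20% above the middle value, with late regions similarly below it. That could explain a good part of our spread without any change in nucleosomes per DNA copy. It limits how we read the small ripples, but leaves the overall flatness intact.

We can conclude that nucleosome coverage is broadly uniform across the mappable autosomes at 100 kb, with no sign of widespread, strongly depleted or enriched domains in the population average. We shouldn't treat the remaining 30% as real occupancy differences without normalising to matched genomic DNA. The result is also relative, and is fully compatible with depleted promoters and other local features far smaller than a bin.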